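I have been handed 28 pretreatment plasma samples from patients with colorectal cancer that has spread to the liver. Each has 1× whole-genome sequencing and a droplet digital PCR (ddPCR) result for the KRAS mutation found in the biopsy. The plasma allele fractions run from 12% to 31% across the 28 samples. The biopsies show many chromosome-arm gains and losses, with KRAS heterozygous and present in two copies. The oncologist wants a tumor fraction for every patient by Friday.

Most people would start by doubling each allele fraction and running ichorCNA with standard settings as a cross-check. Is there any reason for me to do otherwise?

That routine gets into trouble when ddPCR finds little or nothing. A negative at one locus can coexist with substantial tumor signal across the genome, so the detection limit cannot be used as a ceiling. Also, ichorCNA sometimes levels off near 5% as burden falls, and sometimes returns zero despite tumor DNA being present. With samples like those, I would need held-out healthy plasma and known low-burden patient plasma to measure where our estimates bottom out.

But my lowest allele fraction is 12%. I have no negatives to explain, and the smallest implied tumor fraction is 24%, several times higher than such a plateau. Measuring a floor would change none of these answers, so the routine will do.

First, I will check the ddPCR controls and droplet separation, along with each library's coverage and mapping quality.

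Second, I will calculate tumor fraction as twice the allele fraction. The biopsies support this, since one of the two KRAS copies is mutant. That gives 24% to 62%.

Third, I will count reads in 1 Mb bins, correct for GC content and mappability, and run ichorCNA with our usual normal panel and starting values.

Fourth, I will plot the two estimates against each other and inspect the copy number profiles. Where they disagree badly, I will check sample identity and see whether another ploidy solution fits the biopsy better.

Finally, I will send the oncologist a table with both estimates for each patient, noting any disagreement I could not resolve.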